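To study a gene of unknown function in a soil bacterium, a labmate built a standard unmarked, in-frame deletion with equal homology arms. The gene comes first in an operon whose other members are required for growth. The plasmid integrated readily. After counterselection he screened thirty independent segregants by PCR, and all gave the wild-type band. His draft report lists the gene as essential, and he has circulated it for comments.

The conclusion is premature. A harmless deletion should ideally appear in about half of the segregants. Finding none among n gives a 95% upper bound near 3/n, here about 10%. This allele is therefore disfavored, but the cause could be its effect on the essential genes behind it. Even an in-frame deletion can remove an internal promoter or make the transcript unstable.

He should look up how relatives have been mutated at this locus, then rebuild with the same arms around a resistance cassette transcribed in the operon's direction. It needs its own promoter, no trailing terminator, and an untouched ribosome-binding site and start codon for the next gene. He should include the antibiotic during counterselection and verify that both vector and intact target are gone, since single crossovers are also resistant. The cassette must stay, because its promoter may be sustaining the neighbors.

Support for this design comes from one locus and the mechanism is inferred, so he should compare downstream transcripts with wild type. Supplying the downstream genes from another site and repeating the deletion would also test his claim.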